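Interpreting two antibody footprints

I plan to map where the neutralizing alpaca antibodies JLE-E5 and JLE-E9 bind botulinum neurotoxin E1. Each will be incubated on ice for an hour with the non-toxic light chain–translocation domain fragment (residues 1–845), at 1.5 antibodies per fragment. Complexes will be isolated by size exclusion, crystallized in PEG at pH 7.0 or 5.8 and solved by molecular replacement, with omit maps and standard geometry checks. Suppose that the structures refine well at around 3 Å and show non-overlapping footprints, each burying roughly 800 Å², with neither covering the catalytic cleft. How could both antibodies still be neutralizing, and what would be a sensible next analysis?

Diffraction reports ordered electron density, so an absent antibody would leave no antibody-shaped density in an omit map. A lattice contact could mimic an epitope, but roughly 800 Å² is typical of real binding, and complexes that survive size exclusion and contact through their complementarity-determining loops make that explanation unlikely.

Truncation or antibody binding could alter the fragment's fold. Misleading footprints would require substantial rearrangement, whereas the light chain and translocation domain form a stable unit without the receptor-binding domain. Superposition on the intact toxin should reveal any important shift or clash.

The footprints can therefore be taken as credible, and neutralization does not require covering the catalytic cleft. An antibody could prevent the acid-triggered changes or membrane insertion needed for light chain delivery, obstruct SNAP-25 binding at a distant exosite, or sterically hinder receptor engagement. Separate footprints could block different steps or the same one. The sensible next analysis is to map both onto intact BoNT/E and compare them with these functional surfaces. Then use the fragment, with and without each antibody, in SNAP-25 cleavage and low-pH liposome assays. Preserved cleavage with reduced membrane insertion would support a translocation block.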